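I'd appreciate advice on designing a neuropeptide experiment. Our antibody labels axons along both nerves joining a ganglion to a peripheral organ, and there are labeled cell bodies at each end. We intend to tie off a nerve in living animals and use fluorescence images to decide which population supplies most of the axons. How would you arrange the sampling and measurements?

Most people would first fix after a day and look for peptide dammed up at the tie. Buildup is worth looking for, but some severed peptidergic nerves show none that can be detected. Instead, the stretch disconnected from the cell bodies fades over several days. Since you can't yet say which response yours will give, design for both.

1. Tie one nerve per animal and preserve the other as its control.
2. Take your first samples on day three, and keep additional animals for a later collection.
3. Stain each pair together and acquire all its images at the same settings.
4. Compare mean intensity in each tied segment with the control nerve. A comparison across the knot alone cannot tell you which side changed.

Loss on one side implicates the population at the other end, while a gain implicates the population on the brighter side. If nothing differs, try allowing more time. Loss on both sides may reflect damage or a mixed supply, so rely on tracing in that case. Finish by backfilling toward the candidate cells in several preparations and immunostaining to find double-labeled somata.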